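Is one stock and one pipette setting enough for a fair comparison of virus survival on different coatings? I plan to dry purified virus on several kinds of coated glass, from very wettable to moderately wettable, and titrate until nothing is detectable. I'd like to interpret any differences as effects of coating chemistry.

You also need each drop's wetted area. Measure it from a scaled photograph and report concentration × volume / area. On uncoated glass, this density dictates how long purified influenza virus and feline calicivirus remain detectable. If, as seems likely, it matters on coatings too, part of your apparent chemistry effect will come from spreading.

Test your two wettability extremes with a low-risk surrogate, using identical drops alongside drops whose concentration is scaled to footprint. Compare recovery right after drying. If recovery agrees and a gap outlasts matching, report it as a drying or material effect.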